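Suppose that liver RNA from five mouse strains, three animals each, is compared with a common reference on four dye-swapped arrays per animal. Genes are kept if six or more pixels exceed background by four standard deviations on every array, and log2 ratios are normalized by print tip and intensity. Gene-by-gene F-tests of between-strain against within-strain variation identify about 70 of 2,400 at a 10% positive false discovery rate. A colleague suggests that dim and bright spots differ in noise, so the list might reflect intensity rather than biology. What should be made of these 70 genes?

Let's write down the ratio for one gene: variation between strains on top, and variation among animals within strains underneath. The F-test was built for independent observations with roughly normal errors and similar variance across groups. We need that within each gene, but we don't need different genes to be equally noisy. A dim, noisy spot inflates both numerator and denominator, so it doesn't become systematically significant. Trouble would require signals collapsing into background in particular strains, and our filter on every array largely excludes that. Intensity mainly affects which real differences we can detect.

Next we ask whether these samples suit the normalization. Print-tip and intensity correction assumes that most genes are unchanged, or that changes roughly balance. Healthy livers from one species fit that well when compared with each other. Even if the reference differs, it is shared across strains, and the dye swaps handle most remaining dye bias. To generate our list, residual bias would have to track strain across separate animals, which is unlikely unless strains were processed in separate batches.

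Finally, we count independent observations. Averaging each animal's four arrays gives us fifteen, with 4 and 10 degrees of freedom, which is what testing against within-strain variation calls for.

So we should take the 70 as credible strain-dependent genes, expecting about seven false positives without knowing which. The list probably favours well-measured transcripts and misses some dim or subtly changing ones, so 70 of 2,400 likely understates the true proportion. Unequal spot noise gives us no reason to discard it.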